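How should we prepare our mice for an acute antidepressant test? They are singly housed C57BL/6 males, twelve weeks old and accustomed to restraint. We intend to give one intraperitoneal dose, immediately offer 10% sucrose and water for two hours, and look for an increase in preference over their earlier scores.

You will be dividing by something that dosing may itself alter, which can conceal a real difference. Likewise, a drug-resistant topoisomerase can show a normal half-maximal dose for DNA breakage, because that figure refers to its own, much reduced, maximum.

Your divisor includes water. A first injection, even saline, makes such mice drink more of it while sucrose intake hardly changes. Preference is dragged down, so an effective drug could look useless.

Restraint practice is therefore insufficient. Measure each bottle over three or four uninjected sessions, then give real vehicle injections before sessions on consecutive days until dosing, allowing roughly two weeks. Wait for water intake on those days to return to its earlier range. Use the last of them as your baseline and run vehicle controls beside the drug, but check first that preference has room to rise: with 10% sucrose it is usually near ceiling, so you will probably need a weaker solution, with the vehicle response checked at that strength.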